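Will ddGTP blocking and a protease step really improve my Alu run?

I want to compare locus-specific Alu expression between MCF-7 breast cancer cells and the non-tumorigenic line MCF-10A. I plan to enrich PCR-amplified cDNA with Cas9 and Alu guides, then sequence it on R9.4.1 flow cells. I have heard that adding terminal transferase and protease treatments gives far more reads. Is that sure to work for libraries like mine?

Yes. Both treatments work for amplified human cell line cDNA with Alu guides on R9.4.1. With dephosphorylation alone, adapter occupies more than half the pores. Blocking the 3′ ends removes nearly all of that occupancy, and protease contributes about a fourfold gain. Combined, they give roughly forty times the early yield.

Treat 2 µg of cDNA with 20 U terminal transferase (TdT), 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of 1× TdT buffer (37 °C, two hours). Inactivate (75 °C, 20 minutes) and bead-purify into 24 µL of water. Add 3 µL each of Quick CIP and 10× CutSmart (37 °C, 30 minutes, then 80 °C, five minutes).

Cut with 10 pmol of Cas9-guide complex (37 °C, 15 minutes), and follow with 1.5 µL of Qiagen 19155 protease (56 °C, 10 minutes, then 70 °C, 15 minutes). Finish with dA-tailing, adapter ligation and a 0.4× bead cleanup using Short Fragment Buffer.

Set aside the extra three hours and prepare both breast lines this way.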